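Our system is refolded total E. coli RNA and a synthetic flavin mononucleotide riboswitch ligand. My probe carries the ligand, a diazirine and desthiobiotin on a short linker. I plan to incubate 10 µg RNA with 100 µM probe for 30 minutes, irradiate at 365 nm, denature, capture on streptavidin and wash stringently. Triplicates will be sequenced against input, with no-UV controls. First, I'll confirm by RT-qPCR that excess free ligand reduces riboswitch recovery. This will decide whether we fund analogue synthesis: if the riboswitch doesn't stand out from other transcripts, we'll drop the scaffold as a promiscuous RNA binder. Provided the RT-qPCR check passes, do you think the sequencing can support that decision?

The decision requires enrichment over input to reflect binding selectivity. Low riboswitch abundance adds counting noise, but input normalisation corrects for abundance itself. No-UV controls reveal bead background, and a passing competition check would show that some riboswitch folds, binds and crosslinks. What remains is how that signal compares with UV-dependent background.

Ten micrograms of RNA contains about 30 nmol of nucleotides. In an illustrative 100 µL, the probe supplies 10 nmol, far more than the riboswitch can deplete. If its dissociation constant is 1 µM or lower, the pocket is already about 90% occupied at 10 µM. Raising the probe to 100 µM adds almost no specific signal, while weak association and incidental diazirine labelling rise roughly tenfold.

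Specific capture is also capped by the folded fraction and the crosslinking yield at one site, whereas background accumulates along the whole transcript, and one adduct suffices for capture. With an illustrative 2% pocket yield and one background adduct per 50,000 nucleotides, an unrelated 1,000-nucleotide RNA is captured as efficiently as the pocket. Stringent washing cannot remove these covalent adducts, and the no-UV controls lack them.

The RT-qPCR check does not exclude this outcome. Competition could halve riboswitch recovery while many longer RNAs still match its enrichment. A selective ligand could therefore pass the check and be dropped for labelling caused by dose, transcript length or the attached tag.

As planned, the sequencing cannot support that rejection. First, use the RT-qPCR assay to find the lowest probe concentration giving robust, competable recovery. Then sequence at that concentration with and without excess free ligand, ranking transcripts by their loss on competition. Drop the scaffold for promiscuity only if many unrelated RNAs are competed comparably to the riboswitch.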